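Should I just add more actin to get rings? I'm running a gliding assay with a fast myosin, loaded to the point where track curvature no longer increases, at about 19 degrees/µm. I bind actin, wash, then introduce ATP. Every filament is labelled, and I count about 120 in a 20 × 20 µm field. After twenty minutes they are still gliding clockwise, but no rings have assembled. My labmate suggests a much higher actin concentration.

Yes, add more. Extra actin becomes a problem on an already crowded surface, at several tens of filaments/µm², where it appears to stabilise streams along the perfusion direction and so holds rings back. You have 120 filaments in 400 µm², and because all are labelled, there is no unseen population. That is 0.3 filaments/µm², far below the 5–20 at which collective motion typically starts. Your filaments simply have too few neighbours.

Keep your present myosin loading, since the curvature has already reached its plateau. Your single-filament circles should be about 115/19, or 6 µm, across. Rings will probably be wider, so use a larger field if you can.

Raise the surface density about fiftyfold, to around 15 filaments/µm². A reasonable first attempt is 2.4 µM unlabelled filamentous actin with a trace of your labelled stock, as a fully fluorescent carpet would be impossible to count. Work out the total by dividing the visible count by the area and by the labelled fraction. With 1% of filaments labelled, you would want about 60 visible in your current field.

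Carry on binding without ATP and washing before you start the motors. There is no need to add methylcellulose. Film from the moment ATP goes in for 15–20 minutes, with exposure low enough to avoid bleaching. Leave the scoring until ten minutes have passed, because some of the first rings can fall apart.

Look for rings that stay put and rotate clockwise, like your individual filaments. A small minority going the other way is normal. If you still see only independent circles, increase the actin again. If you end up with lasting streams, come back down and make sure the wash is effective. The minimum density for rings isn't known and the best value may depend on your motor, so let those observations guide the final adjustment.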